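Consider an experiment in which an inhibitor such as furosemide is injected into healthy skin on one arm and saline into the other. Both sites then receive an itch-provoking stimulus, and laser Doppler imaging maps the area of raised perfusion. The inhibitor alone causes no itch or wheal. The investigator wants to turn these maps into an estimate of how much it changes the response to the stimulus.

Begin with what contributes to the area. The needle and fluid contribute S, the drug solution adds D, the stimulus adds C, and any altered responsiveness adds I. If these sum, the four possible conditions are as follows.

- Saline alone gives S.
- Drug alone gives S + D.
- Saline with stimulus gives S + C.
- Drug with stimulus gives S + D + C + I.

Comparing stimulated sites thus yields D + I. Lack of itch and wheal cannot justify setting D to zero, because vasodilation requires neither. For 100 µl in the forearm, S is near 3 cm², and D for 1 mg furosemide is around 3–4 cm². These values are tentative and other laboratories' findings are mixed, so determine your own.

Measuring the unstimulated pair supplies D, giving:

I = (drug with stimulus − saline with stimulus) − (drug alone − saline alone).

Obtain all four areas within subjects at equal delays, multiplying pixel area by the count of contiguous pixels above the site's baseline mean plus two standard deviations. Since overlap can violate additivity, a nonzero I is only suggestive.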